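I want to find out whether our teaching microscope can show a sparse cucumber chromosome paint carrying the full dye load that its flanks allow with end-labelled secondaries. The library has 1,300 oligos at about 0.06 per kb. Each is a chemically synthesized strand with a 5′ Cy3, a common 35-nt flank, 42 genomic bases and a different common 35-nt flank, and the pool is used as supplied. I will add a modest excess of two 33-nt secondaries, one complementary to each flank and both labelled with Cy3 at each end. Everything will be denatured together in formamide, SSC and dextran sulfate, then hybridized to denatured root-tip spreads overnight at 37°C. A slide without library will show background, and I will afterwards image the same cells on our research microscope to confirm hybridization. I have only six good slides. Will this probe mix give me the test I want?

Each complete oligo can carry five Cy3 molecules, one of its own and two on each secondary. Your 1,300 oligos therefore offer at most 6,500 dyes across roughly 22 megabases. Incomplete hybridization and any truncated strands will lower that number, as they would in ordinary use of this pool. Since you use the synthetic strands as supplied, no amplification or processing step removes a flank or reverses its sense, and both secondaries have somewhere to bind.

Does denaturing everything together spoil the assembly? The two flanks differ, so the secondaries do not compete for one site, and pairing with a flank in solution leaves the 42 genomic bases free. A 33-base duplex of ordinary composition should hold at 37°C in a usual formamide and SSC mix. A modest excess should fill most sites, while your slide without library will reveal whether spare secondaries stick to the spreads.

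The dyes do crowd at one position. The secondary on the 5′ flank puts its 3′ Cy3 within a few bases of the primary's own dye, and cyanines that close can partly quench each other. That involves only two of the five, however, because the others are separated by a duplex about eleven nanometres long or by the genomic segment. You may get less than five times the brightness of a singly labelled paint. Still, removing a dye would bring an uncertain gain or loss, and you would no longer be testing the full load you asked about.

A blank view would be ambiguous if you could not tell failed hybridization from an insensitive instrument, but imaging the same cells on the research microscope separates those explanations. Your order also gives the teaching microscope the signal before much bleaching has occurred.

I cannot predict whether it will show the paint, but I am fairly confident that this is a fair test. Use the mix as designed, without spending any of your six slides on alternative labelling schemes.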